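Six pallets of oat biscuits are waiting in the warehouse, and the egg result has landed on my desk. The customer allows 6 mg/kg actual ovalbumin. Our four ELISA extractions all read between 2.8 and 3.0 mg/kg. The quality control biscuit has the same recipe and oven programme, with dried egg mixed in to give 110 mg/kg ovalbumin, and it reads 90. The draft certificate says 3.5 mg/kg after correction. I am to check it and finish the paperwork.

I should hold the pallets and measure recovery in biscuits baked near 6 mg/kg. The draft borrows 82% from a control almost twenty times the limit. At trace levels, recovery of baked egg can be nearer 40%, which would turn our 2.9 into about 7. Anything under 2.9/6, or 48%, fails. Four matching extractions only show that any loss is repeatable.

I'll request a blank and doughs giving 3, 6, 12 and 30 mg/kg, using egg diluted in flour so it spreads evenly. Each true value will be milligrams of ovalbumin added per kilogram out of the oven. After replicate extractions beside the lot, I'll find the references reading just below and above 2.9. Our content lies the same fraction of the way between their true values as 2.9 lies between their readings. I won't extrapolate below the lowest.

A second, independent 6 mg/kg bake will check the curve, and the lot must read below it by more than our uncertainty. The 40% figure has thin support, so it can justify a hold but cannot go on my certificate.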